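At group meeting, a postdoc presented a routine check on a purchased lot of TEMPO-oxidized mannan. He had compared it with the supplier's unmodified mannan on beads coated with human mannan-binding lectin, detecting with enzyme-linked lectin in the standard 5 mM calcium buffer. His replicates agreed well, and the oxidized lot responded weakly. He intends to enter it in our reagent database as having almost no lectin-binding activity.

That entry is premature. Even when calcium vastly outnumbers carboxylates, 5 mM can understate this lectin's binding to oxidized mannan relative to native mannan. Using 30 mM or more can close part of the gap.

He should titrate both materials at 5, 30 and 100 mM calcium, maintained from capture to detection. At matched, unsaturated, blank-corrected signals, he should divide the oxidized concentration by the native one. The database should list every ratio, highlighting the lowest calcium level where it plateaus. Evidence is too limited to substitute a correction factor for measuring this lot.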